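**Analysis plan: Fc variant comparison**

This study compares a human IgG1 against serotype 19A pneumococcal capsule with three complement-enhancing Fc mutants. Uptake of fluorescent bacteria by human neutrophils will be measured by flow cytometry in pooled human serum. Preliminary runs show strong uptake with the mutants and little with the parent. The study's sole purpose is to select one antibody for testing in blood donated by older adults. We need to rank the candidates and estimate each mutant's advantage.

**Choice of complement.** Human serum alone can mislead when antibodies are being chosen for mice, because a seemingly inactive parent may work with mouse complement and protect the animals. Here the selected antibody will be tested in human blood. The screen already matches that setting, so we will proceed in human serum without adding a mouse serum arm.

**Assay.**

1. We will confirm that each mutant binds the bacteria as well as the parent does.
2. All antibodies will be diluted twofold from 8 µg/mL in 2.5% pooled human serum depleted of IgG and IgM.
3. Bacteria will be opsonized at 37°C for 20 minutes. Neutrophils will be added at one cell per ten bacteria, shaken for 30 minutes, and fixed.
4. Every run will contain a no-antibody control, an irrelevant IgG1, and each candidate in serum inactivated at 56°C for 30 minutes. Uptake lost on heating will be interpreted as complement dependent.
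5. Confocal microscopy will verify that the bacteria are inside the cells.

**Analysis.**

6. We will plot mean neutrophil fluorescence against antibody concentration and preserve the unnormalized values.
7. Each mutant's advantage will be the parent concentration divided by the mutant concentration producing the same uptake. We will use one uptake level, above background and below saturation, for all candidates.
8. If the parent never attains that level, we will substitute its highest tested concentration and report the ratio as a lower bound.
9. The leading candidates will be retested in 5% normal human serum to confirm that their activity holds in the presence of natural antibodies.

**Decision.** The mutant with the largest confirmed advantage will advance to the donor blood experiments. Weak uptake with the parent will be accepted as weak activity under these human assay conditions. The reported ratios will describe phagocytic potency in vitro and will not be presented as clinical dose estimates.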